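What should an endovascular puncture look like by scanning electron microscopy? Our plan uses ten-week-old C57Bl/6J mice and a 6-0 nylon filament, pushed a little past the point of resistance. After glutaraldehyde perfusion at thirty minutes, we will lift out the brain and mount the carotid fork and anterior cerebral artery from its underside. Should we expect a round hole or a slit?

Best answer: Before thinking about shape, notice that you are using the feel of a hidden tip to tell you where it is. Resistance only says that the tip has met something. In a winding, compliant tube, that may be the first tight corner, and further pushing can drive a stiff tip through it.

Your filament meets such a corner just after the internal carotid enters the skull. Lifting out the brain may leave that stretch behind, so I would expect most of your mounts to show neither hole nor slit. You might then decide that punctures seal invisibly within half an hour.

In C57Bl/6 mice, most perforations appear to be in this proximal segment. The bend is the probable reason, though it is unproven, and the site differs between animals. Check yours in freshly euthanized pilots by advancing about 2 mm beyond resistance, leaving the filament in, and tracing it to its exit. For the study, ease the brain up until you can see the carotid canal, and divide the artery flush with its inner opening. Mount the entire length through to the proximal anterior cerebral artery, and start scanning at the canal end.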